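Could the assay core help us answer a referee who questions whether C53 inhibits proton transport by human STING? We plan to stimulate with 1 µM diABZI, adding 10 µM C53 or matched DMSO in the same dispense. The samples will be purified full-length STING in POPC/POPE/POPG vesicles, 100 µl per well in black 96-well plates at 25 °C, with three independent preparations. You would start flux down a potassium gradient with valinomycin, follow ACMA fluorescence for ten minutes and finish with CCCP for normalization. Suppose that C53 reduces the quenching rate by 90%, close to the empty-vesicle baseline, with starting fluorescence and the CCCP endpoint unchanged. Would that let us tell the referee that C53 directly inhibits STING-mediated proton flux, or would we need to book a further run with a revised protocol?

Your vesicles contain only lipid and STING, so C53 has no trafficking or signalling partner to act through. What needs excluding is an effect on the assay itself, since a hydrophobic compound at 10 µM will enter the bilayer alongside valinomycin and ACMA.

If C53 carried protons, it would speed quenching, the opposite of your supposed result. If it ruptured vesicles or dissipated the potassium gradient, quenching would slow, but CCCP needs that same gradient to drive proton uptake, so the final quench would shrink. Yours is unchanged. Optical interference or disrupted ACMA partitioning should likewise alter the starting signal or the endpoint.

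Could it disable valinomycin? Protons entering through CCCP still need potassium to leave, so a full response argues against that too. Partial slowing could preserve the endpoint, but potassium transport would have to become slow enough to limit the STING signal tenfold, and the CCCP response would then crawl as well. Your traces will already contain that information.

That leaves what STING encounters when both ligands arrive together. diABZI binds the cytosolic ligand-binding domain, whereas C53 binds a separate transmembrane pocket, so simple competition is unlikely. Any delay in C53 reaching its site would let early flux through and understate inhibition. Finally, the low empty-vesicle rate shows that the flux being lost depends on the reconstituted protein, and three preparations guard against a single odd reconstitution.

So yes, I am confident that this result would let you tell the referee that C53 directly inhibits proton flux mediated by purified, diABZI-stimulated human STING. That claim holds whether it plugs the pore or stabilizes a nonconducting state. Include the unnormalized traces through the CCCP addition in your reply, and do not book a further run.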